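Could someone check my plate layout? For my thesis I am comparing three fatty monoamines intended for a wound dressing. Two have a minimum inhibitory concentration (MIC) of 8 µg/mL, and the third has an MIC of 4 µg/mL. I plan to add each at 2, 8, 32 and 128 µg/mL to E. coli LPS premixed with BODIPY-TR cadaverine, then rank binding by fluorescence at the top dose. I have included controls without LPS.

Replace that series with 1, 2, 4 and 8 µg/mL for the first two, and halve those doses for the third. You may well see a sizeable response by 2 µg/mL.

Your 32 and 128 µg/mL wells risk reading falsely low. Fluorescence with such amines can crest near the MIC and drop from about double it. The drop differs between compounds, so your ranking could come out backward. Probably the freed dye crowds into micelles made of amine and LPS together and quenches itself. Your LPS-free controls could look perfect throughout.

This guidance has a narrow basis, so run one amine up to three or four times its MIC beforehand, using your final LPS, probe, buffer and timing. Lower the series if the crest comes early, or extend it by doublings if the signal remains small and rising.

Scale the results so that LPS plus probe is 0% and the same mixture with 60 µg/mL colistin is 100%. Compare equal molar doses on the ascending stretch. Report descending points, leave them unfitted, and never call the crest saturation.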